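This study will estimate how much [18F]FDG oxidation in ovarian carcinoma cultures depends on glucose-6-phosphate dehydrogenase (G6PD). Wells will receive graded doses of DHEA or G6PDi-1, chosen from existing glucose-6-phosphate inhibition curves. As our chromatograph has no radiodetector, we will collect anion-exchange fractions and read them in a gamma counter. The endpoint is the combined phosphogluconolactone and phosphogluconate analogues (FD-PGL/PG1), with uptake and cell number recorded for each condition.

The primary analysis will rest on added knockdown arms, because the dose curves cannot assign an enzyme. Both drugs can increase FD-PGL/PG1 and uptake in cells where depleting G6PD reduces the metabolite and depleting hexose-6-phosphate dehydrogenase (H6PD) does little. Dose effects will accordingly be tested in both directions.

We will silence G6PD and H6PD in separate wells, immunoblot both at about 72 hours, and label intact cells for one hour in 1 g/L glucose. Enzymatically prepared standards will locate the peaks. After background and decay correction, the endpoint will equal FD-PGL/PG1 counts divided by the summed counts of all peaks reaching five times background. Multiplying by uptake per cell will estimate the amount. An enzyme will be judged to contribute only if its knockdown lowers the endpoint against a non-targeting control.

Each drug will also be compared with vehicle in lysates given FDG-6-phosphate, since inhibition may depend on the substrate.

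Evidence for this behaviour is sparse and varies between laboratories, so we will establish each drug's direction in these cultures before interpreting it.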